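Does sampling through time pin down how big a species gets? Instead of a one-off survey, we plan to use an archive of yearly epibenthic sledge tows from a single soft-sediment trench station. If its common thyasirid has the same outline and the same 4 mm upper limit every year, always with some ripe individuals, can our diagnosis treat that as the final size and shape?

Sledges can miss large, differently shaped trench thyasirids while collecting small ones in quantity. Towing again each year repeats any such bias, and spawning condition doesn't show that growth has ended.

Ask whether anyone holds trawl catches from the area that dug deep and retained lots of mud. The evidence favouring trawls is modest, so compare their biggest shells with yours, including any filed under related names. Amend the diagnosis if larger ones prove to be your species. If no such catches exist, go ahead, stating that 4 mm and that outline describe only the specimens examined.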